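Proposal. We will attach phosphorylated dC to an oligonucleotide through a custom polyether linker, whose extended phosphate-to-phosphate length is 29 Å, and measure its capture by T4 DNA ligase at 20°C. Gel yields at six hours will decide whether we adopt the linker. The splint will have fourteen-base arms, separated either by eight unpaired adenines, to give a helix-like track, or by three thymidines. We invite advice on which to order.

Review. Both options ask a coiling chain to bridge a gap whose width is set by something else. Such chains seldom reach their full length. If the segment setting the gap is stiff and too long, the reactive ends probably meet only rarely, whereas a segment that bends can accommodate them.

Your linker's typical span should be about 0.79 times 29 Å, or 23 Å. Eight stacked adenines would span roughly 31 Å, more than even its extended length. I suspect that they would give very little product, and that you would abandon a serviceable linker. This is an extrapolation from hexaethylene glycol, so I can't promise a yield.

I recommend the thymidines. Unpaired bases should either fit the tether or be free to loop out, and stacked adenines resist looping. Across hexaethylene glycol, six thymidines give around forty times the ligation of six adenines, and the best length is two, matching its 19 Å span. For your longer linker, the match is three bases, at about 23 Å.

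Since that calculation is only a guide, order two, three and four thymidines. Compare time courses using 3.3 µM substrate, 4 µM ligase, 1.25 equivalents each of splint and acceptor, and no more than 33 µM ATP. Judge the linker by the best of the three.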